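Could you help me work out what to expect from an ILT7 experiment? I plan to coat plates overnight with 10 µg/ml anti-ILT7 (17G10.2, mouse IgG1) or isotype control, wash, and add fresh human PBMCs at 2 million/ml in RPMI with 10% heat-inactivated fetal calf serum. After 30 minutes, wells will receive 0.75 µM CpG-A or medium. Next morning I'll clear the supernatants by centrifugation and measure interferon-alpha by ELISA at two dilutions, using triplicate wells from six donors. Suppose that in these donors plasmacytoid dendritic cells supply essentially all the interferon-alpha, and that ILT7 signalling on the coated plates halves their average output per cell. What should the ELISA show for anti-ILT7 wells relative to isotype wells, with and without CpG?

CpG-A strongly stimulates plasmacytoid dendritic cells through TLR9, so isotype wells should contain plenty of interferon-alpha, roughly in the ng/ml range, with wide variation between donors. The supernatant reflects cell number multiplied by average output, and each donor's wells start with the same number of cells.

Could the coated antibody remove those cells and exaggerate the drop? That would require substantial killing, but the serum is heat-inactivated, and mouse IgG1 is poor at recruiting complement or human NK cells, particularly when stuck to plastic. Cells that merely adhere to the coating still secrete into the medium you collect. Cell loss is therefore unlikely to move the ratio appreciably, and halving output per cell should halve the concentration.

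With CpG, expect anti-ILT7 wells to contain about 50% as much interferon-alpha as the same donor's isotype wells, using the dilution that falls within the standard curve. Without CpG, both should be near or below the detection limit, with no meaningful difference.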